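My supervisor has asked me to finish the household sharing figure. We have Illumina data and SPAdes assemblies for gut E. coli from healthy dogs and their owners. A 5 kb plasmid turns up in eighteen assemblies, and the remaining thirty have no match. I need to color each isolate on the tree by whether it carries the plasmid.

I can't color those thirty yet. SPAdes may have thrown out the entire plasmid despite ample reads, and opening the graphs won't settle it, because it can disappear there too.

I'll go back to the reads and map each set to its assembly alongside the plasmid. If nearly every plasmid base is covered, and depth against the chromosome looks like a confirmed carrier's, that tip becomes positive. Good sequencing with no plasmid-specific coverage earns "not detected in the reads". Anything I haven't checked stays gray, labeled "not detected in the assembly".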